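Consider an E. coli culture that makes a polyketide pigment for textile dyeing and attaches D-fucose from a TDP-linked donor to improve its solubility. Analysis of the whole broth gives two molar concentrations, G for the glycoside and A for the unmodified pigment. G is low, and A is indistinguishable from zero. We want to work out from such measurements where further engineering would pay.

Most people would calculate conversion, G/(G + A), obtain one, and dismiss sugar supply. But let a matched strain without sugar genes make A₀, and let a fraction R of that output survive their addition. Then G + A = RA₀. Conversion is unchanged when both concentrations shrink together, so it cannot reveal a collapse.

Measure A₀ and solve R = (G + A)/A₀. If R is small, delete the precursor drains rmlC, wecDE and vioAB where present, keeping rmlAB. Fully glycosylated macrolides can gain tenfold this way. For pigments that is unproven, so compare mutant and parent titres.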